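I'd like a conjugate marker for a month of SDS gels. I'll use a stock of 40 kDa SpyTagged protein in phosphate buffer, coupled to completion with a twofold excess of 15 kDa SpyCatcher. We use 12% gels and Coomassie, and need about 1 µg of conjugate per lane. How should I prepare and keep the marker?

Spare SpyCatcher might seem likely to obscure your marker, but at 15 kDa it will run far below the 55 kDa conjugate.

It will, however, sit in the sample for weeks, and a leftover reactant can keep changing a mixture as long as it has something to act on. With incomplete SpyCatcher reactions, conjugate can apparently go on forming even after boiling in SDS, possibly through refolding, so stored samples overstate coupling.

Your reaction is complete, which leaves no free tag to couple. Even if the SpyCatcher refolds, it can make no more conjugate. Prepare the marker in the ordinary way: add SDS buffer, heat at 95 °C for five minutes, freeze in convenient aliquots, and thaw one for each gel.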